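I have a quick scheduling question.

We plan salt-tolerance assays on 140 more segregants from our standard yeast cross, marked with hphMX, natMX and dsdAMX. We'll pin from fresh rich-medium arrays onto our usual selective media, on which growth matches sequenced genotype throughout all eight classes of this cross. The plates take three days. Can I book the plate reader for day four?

Your schedule relies on a growth test giving the right genotype, and wrong assignments would dilute the effects you measure. That can be a serious problem with dsdAMX, whose unexplained D-serine miscalls can slip past parental controls and ratio checks.

The danger lies in trusting a plate assay whose accuracy in the progeny is unknown. Yours agrees with an independent molecular readout in every class, for the same cross on the same media. Under those conditions, plate scoring alone is reasonable.

Book day four. Read the three plates on day three, assign the classes, and start your overnight cultures that evening.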